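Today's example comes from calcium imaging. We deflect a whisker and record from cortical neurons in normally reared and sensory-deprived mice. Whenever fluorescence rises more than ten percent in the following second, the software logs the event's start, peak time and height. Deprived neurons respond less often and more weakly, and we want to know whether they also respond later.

You might just average the latencies. But small spontaneous fluctuations cross that line at arbitrary moments, and where evoked events are scarce, they dominate more of the average. Weak neurons then look slow to start and slow to peak.

So plot height against latency, and look for low events scattered throughout the second. Then model each timing measure on group plus each event's raw height, with random effects for mouse and neuron. This requires overlapping heights between groups. Show the fit without height as well, because deprivation might really change both.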